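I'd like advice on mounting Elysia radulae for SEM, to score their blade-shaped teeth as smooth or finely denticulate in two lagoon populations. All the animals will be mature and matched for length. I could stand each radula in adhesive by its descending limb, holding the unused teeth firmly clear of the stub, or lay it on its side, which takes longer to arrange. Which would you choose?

Differences between juveniles and adults would be the usual objection, but your matched, mature animals dispose of that. What matters more is that one preparation buries part of a series before anyone has seen it. Discarding the oldest parts is harmless only if they carry nothing that the newer ones lack.

With the descending limb in glue, you could lose the teeth that contradict a score of smooth, and mistake two variable populations for distinct ones. Elysia can mix both edges in one radula without regard to tooth age, so that a retired tooth has denticles while the working tooth has none. Evidence is sparse, wear remains an untested explanation, and unused teeth alone aren't known to be reliable.

Lay them on their sides. Number the teeth both ways from the active one on an overview, then score all fully formed, accessible edges in close-up, tilting any that seem smooth. Tabulate denticulate out of scorable teeth for each limb of each slug. Where individuals carry both states, say so, and don't split the populations on denticulation alone.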